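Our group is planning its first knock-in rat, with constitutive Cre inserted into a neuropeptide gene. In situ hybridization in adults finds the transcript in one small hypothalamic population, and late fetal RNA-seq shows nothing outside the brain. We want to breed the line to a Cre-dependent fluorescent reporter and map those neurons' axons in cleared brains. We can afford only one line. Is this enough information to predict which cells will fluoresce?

**Accepted answer:** No, because your data start too late. The cross will label every cell whose ancestor underwent recombination, however long ago. In mice, Tnfrsf17 (BCMA) is specific to antibody-secreting cells in adults, even by direct reporter, but a constitutive Cre there turns the whole body fluorescent. The likely cause is a short burst of transcription in 4- to 8-cell embryos.

I would proceed in this order:

1. Examine your gene in oocytes, zygotes, 2-, 4- and 8-cell embryos, morulae, blastocysts, and implanting and early post-implantation embryos. Don't pool stages, since that dilutes a brief peak.
2. Where rat data are missing, treat mouse data as a hint and consider RT-qPCR on staged rat embryos.
3. If transcripts appear early, plan for widespread or mosaic labeling, and consider CreERT2 induced in adults, with uninduced controls. No expression threshold for recombination is established, so this is a judgment about risk.
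4. Before expanding the colony, compare blood and several organs between Cre-positive and Cre-negative reporter littermates. Broad fluorescence only in carriers suggests embryonic activity. Fluorescence in noncarriers suggests parental germline recombination or maternal carryover.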